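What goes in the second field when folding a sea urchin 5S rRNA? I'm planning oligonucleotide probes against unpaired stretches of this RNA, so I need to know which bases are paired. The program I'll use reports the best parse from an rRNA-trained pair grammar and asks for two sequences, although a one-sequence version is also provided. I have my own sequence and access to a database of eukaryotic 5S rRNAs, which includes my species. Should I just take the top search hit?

Most people would take the top hit or paste their own sequence twice. With your species in the database, those may well be the same thing, and it is a poor input. A grammar like yours, given a 5S rRNA and its exact copy, calls around a fifth more base pairs than the one-sequence version while getting no more right overall. The percentage of its pairs that are real falls by about ten points, even though it recovers just as much of the true structure. For probe design, false pairs could make you discard stretches that are actually open.

Go further down the hit list instead. Calculate identity over the full length of the RNA, and choose a homolog between 55% and 80%. Put that in the second field, and read off the pairing for your sequence only. Compared with folding alone, expect about 20 points more in both the recovery of true pairs and the reliability of predicted ones. Hits above 90% do little for recovery.

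If you can get nothing but exact matches, run the one-sequence version and choose your probe sites from its output.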